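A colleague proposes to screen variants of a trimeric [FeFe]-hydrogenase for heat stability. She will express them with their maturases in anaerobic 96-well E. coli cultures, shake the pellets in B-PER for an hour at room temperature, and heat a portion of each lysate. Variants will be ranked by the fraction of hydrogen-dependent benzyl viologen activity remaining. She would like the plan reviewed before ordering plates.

A quick ranking could discard stable variants whose activity had vanished before heating. The related HydABCD stays purifiable after B-PER lysis but is at least fortyfold less active than after protected sonication. Candidate causes are detergent injury and oxidation during the room-temperature incubation. Her trimer may escape this, so she should test one large parental pellet, divided equally.

Half should follow her plan. Half should be suspended, at 10 mL per litre of culture, in 50 mM Tris-HCl (pH 7.5), 150 mM NaCl, 25 mM imidazole, 1 mM DTT and 2 mM FMN, with lysozyme and DNase I. Sonication takes 40 minutes at 20% amplitude, switching on and off every 5 seconds. Both halves need nitrogen-saturated buffers and argon flushing throughout.

She should compare hydrogen-dependent dye reduction per milligram in cleared, unheated extracts against nitrogen controls, and also try buffers with and without fresh dithionite. If B-PER performs comparably, the screen can proceed. If it is clearly inferior, she should sonicate, even at the cost of screening fewer variants.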